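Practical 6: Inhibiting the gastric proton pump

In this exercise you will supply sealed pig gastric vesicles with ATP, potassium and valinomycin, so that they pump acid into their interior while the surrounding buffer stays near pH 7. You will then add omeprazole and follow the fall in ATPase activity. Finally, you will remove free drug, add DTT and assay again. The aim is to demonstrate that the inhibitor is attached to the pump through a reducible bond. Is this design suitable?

The design is suitable. DTT rescue does fail in a superficially similar experiment, in which unacidified omeprazole inactivates purified Giardia triosephosphate isomerase at neutral pH. There, DTT prevents further loss but returns neither activity nor free thiols, so a disulfide cannot be taken for granted whenever this drug meets a protein.

Here, however, only the outside buffer is neutral. Omeprazole is a weak base that accumulates in the acidic interior of the vesicles, where it is converted to its reactive form. That form makes disulfides with cysteines on the luminal face of the pump. This is the classical gastric mechanism operating on its classical target, and reduction is expected to relieve the inhibition.

Divide the inhibited vesicles into two portions, and add DTT to one and buffer to the other. Do the same with drug-free vesicles. Express each activity as a percentage of its matching drug-free control. Expect the reduced portion to rise above its inhibited level, and report that rise as cleavage of the disulfide between drug and pump.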